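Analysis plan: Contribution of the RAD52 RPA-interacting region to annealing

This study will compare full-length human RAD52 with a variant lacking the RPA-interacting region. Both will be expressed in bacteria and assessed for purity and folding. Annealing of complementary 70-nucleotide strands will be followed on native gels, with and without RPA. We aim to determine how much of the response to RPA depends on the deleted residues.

The primary comparison will use open rings at equal ring concentrations. Unfractionated protein could mislead because this deletion can enrich closed rings, which pass the same purity and folding checks but can bind ssDNA more weakly and lack RPA stimulation.

Because laboratories differ on whether both forms occur, every preparation will undergo high-resolution cation exchange (0.2–0.6 M NaCl, pH 7.0), with peaks assigned by electron microscopy class averages. We will report the open fraction separately. Only defects persisting between matching forms will support a role beyond ring opening, subject to a direct RPA-binding test.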